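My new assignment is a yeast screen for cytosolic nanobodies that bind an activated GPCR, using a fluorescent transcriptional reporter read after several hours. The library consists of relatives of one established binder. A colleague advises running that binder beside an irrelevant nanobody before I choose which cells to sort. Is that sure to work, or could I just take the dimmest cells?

Taking the dimmest cells could throw away everything I want. Active-state nanobodies against a point-mutant angiotensin receptor, AGTR1, boost agonist-driven output in yeast about two- to tenfold or more, with no basal increase. Extra receptor reaching the surface may be the reason. The nanobody AD101 does the opposite to the adenosine A2A receptor, abolishing its response.

So yes, the comparison will tell me which way my binder moves this reporter, provided it moves it. It won't explain why or predict unrelated binders. Nor does it guarantee enrichment, since the bright-cell sorting scheme is extrapolated from single clones.

I'll put each nanobody into the actual screening strain separately, use no agonist, a middling level and a maximal level, and correct for cell density. A fall means collecting dim cells and weeding out those that lost receptor or reporter. No change means checking binder expression and agonist response, then saving both tails apart. For a rise, I'll sort bright cells at the best-separating agonist level, keep twofold gains, counter-sort for baseline output without agonist and retest the clones.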